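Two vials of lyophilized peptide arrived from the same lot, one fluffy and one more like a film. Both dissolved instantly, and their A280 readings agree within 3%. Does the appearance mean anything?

Almost certainly not. Instant dissolution and A280 readings within 3% indicate that both vials delivered essentially the same amount of soluble peptide, assuming equal volumes. That difference is within normal filling and pipetting error, so I'd use them interchangeably.

A fluffy cake forms when the frozen solution keeps its porous structure while drying. A film forms when that structure collapses, usually because the vial ran slightly warmer in the freeze dryer, held a little more residual solvent, or picked up moisture afterwards. This is common within a lot, particularly with small fills and no bulking agent.

A280 does not measure purity, so a quick HPLC or LC-MS comparison would be worthwhile if the film vial had a loose cap or later behaves differently in your assay. The appearance alone doesn't justify one.

Base your stock concentrations on the absorbance, since powder weight includes water and counterions. Then freeze single-use aliquots in low-binding tubes at −20 °C or preferably −80 °C, noting the source vial. Let future vials reach room temperature before opening, because condensation can quickly shrink a fluffy cake into a film.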